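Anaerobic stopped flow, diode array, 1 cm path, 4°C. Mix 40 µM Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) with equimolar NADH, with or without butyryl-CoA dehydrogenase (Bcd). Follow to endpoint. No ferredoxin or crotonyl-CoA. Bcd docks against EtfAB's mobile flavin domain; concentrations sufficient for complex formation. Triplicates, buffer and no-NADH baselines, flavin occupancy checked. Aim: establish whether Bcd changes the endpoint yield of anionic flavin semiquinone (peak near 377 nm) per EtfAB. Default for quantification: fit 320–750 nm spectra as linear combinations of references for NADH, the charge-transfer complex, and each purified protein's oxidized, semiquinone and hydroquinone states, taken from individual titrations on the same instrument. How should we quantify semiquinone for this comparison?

The required quantity is semiquinone per EtfAB, measured on the same scale with and without Bcd. Anaerobic conditions and the absence of acceptors limit electron loss, occupancy checks fix the flavin content, and following to the endpoint removes differences in rate. NADH and oxidized flavin both absorb near 377 nm, so a single wavelength is inadequate, but a full-spectrum fit can accommodate that overlap and Bcd's own absorbance.

The fit, however, assumes that each species has the same spectrum in the mixture as in its individual titration. That is reasonable for EtfAB alone. Bcd docks against the mobile domain carrying the flavin that stabilizes the semiquinone, and changes in polarity and hydrogen bonding can alter a flavin's band position and intensity. The references may therefore be wrong in just one arm of the comparison.

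Such an error would be read as a change in yield. For example, a 20% fall in the radical's extinction coefficient could resemble roughly 20% less radical. With several overlapping components free to compensate, the residuals might still look good. Triplicates would repeat the bias, and no-NADH baselines reveal only the effect of docking on oxidized flavins. Titrating the complex optically would not settle it, since the radical's concentration and extinction coefficient would both be unknown.

Electron paramagnetic resonance (EPR) avoids this dependence because its double-integrated signal counts unpaired spins, while oxidized flavin, hydroquinone and the charge-transfer complex are silent. Radical concentrations of several micromolar or more should be measurable. Bcd can also accept electrons, so any radical it carries would enter the total.

Semiquinone should therefore be quantified by EPR on matched anaerobic endpoint samples with and without Bcd, using nonsaturating power and a spin standard, and normalized to EtfAB. Linewidth and the 550–650 nm absorbance should be checked for neutral radical, with any anionic contribution that cannot be assigned reported as belonging to the complex. The optical fit can follow the time course, but the yield comparison should rest on the spin counts.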